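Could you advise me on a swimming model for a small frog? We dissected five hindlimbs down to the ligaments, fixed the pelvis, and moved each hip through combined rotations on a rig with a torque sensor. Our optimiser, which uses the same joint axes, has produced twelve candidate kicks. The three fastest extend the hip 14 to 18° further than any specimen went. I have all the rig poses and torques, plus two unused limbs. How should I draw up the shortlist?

Keep those three kicks for now. A few dissected hips do not set an upper bound on living motion, even with a careful rig. In small cartilaginous joints, ordinary movement can pass the measured limit by roughly 20°, and individuals can differ by twice that. The evidence is thin and comes from salamanders, so assess your frogs directly.

1. Tabulate each hip's limits, with the other two rotations at each limit. Compare endpoints, since equally wide ranges can be shifted.

2. Examine sampling density and stopping torque near full extension. Try higher torques on the spare limbs, discarding trials with loosening or tearing. Check whether your mount fixes bones that normally move independently.

3. Find each disputed pose's distance from the nearest sampled pose. For rotation matrices A and B, use arccos((trace(AᵀB) − 1)/2), which avoids Euler-angle distortion.

4. Compare that distance with variation among frogs. This matters most for your shortlist. Leave out each animal and measure how far it exceeds the rest. Even without bias, a sixth frog would beat the maximum of five one time in six. This check cannot detect undersampling shared by every specimen.

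5. Seek the deciding evidence in living frogs, ideally biplanar X-ray video covering the whole kick. Do not assume that they use the middle of the rig's range or combine rotations in the same way.

6. Run the optimiser with measured limits and with limits widened in line with your specimen variation, and report both rankings.

Drop kicks that drive bone through bone, dislocate the hip, or lie far beyond plausible variation. Where the excess resembles the differences among your frogs, state its size and say that the kick remains possible, pending recordings in life. Surviving this screen does not show that frogs use it.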